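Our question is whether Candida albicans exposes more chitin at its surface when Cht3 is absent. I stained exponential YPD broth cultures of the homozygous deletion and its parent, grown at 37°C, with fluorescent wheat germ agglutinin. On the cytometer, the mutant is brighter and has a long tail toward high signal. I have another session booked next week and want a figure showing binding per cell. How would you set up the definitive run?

The most useful change comes before staining, in how you grow the cells. This mutant fails to separate in YPD broth, and lowering the temperature to 30°C will not help. The cytometer adds up the fluorescence of all the cells in a chain, so your bright tail may consist largely of clusters. Gating them away could leave an unrepresentative minority. Growth on nutrient-poor Winge agar can prevent them from forming.

First, streak mutant and parent on Winge agar, made with 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). Give them 24 hours at 30°C, then restreak on fresh plates for another 14 hours at 30°C. Lift the growth directly into PBS, wash, and resuspend in PBS. Avoid any liquid outgrowth, including liquid Winge, which can induce filaments.

Next, inspect a few hundred particles from each strain and divide cell bodies by particles. You want similar ratios, with mostly singles and budding pairs. Put a broth-grown mutant beside them to confirm that you can recognize clustering. Support for the plate method is only qualitative and does not come from staining work, so this check matters.

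Then stain equal cell numbers under identical conditions. Select singlets on forward scatter area versus width, followed by side scatter area versus width. Compare median signals only if the singlet fractions are similar. Should clusters remain, measure individual cells by microscopy.

Finally, label the figure with the medium and growth phase. Your original signal is not necessarily all artifact, because exponential broth-grown mutants can truly bind more lectin without containing more total chitin. That difference may not carry over to plates, so equal staining on Winge would not disprove it. If your claim must concern exponential growth in YPD, image those cultures and measure each cell body separately.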